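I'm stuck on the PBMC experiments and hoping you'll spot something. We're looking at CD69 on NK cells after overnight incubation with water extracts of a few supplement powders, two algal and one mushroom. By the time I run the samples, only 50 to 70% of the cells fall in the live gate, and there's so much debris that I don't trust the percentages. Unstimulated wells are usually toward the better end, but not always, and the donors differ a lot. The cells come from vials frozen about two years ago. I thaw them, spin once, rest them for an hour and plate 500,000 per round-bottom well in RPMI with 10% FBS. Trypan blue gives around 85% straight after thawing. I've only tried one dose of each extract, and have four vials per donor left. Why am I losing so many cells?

My best bet is delayed death from freezing and thawing, since your unstimulated wells suffer too. Trypan blue straight after thawing misses cells already committed to apoptosis, so 85% can easily become 65% overnight. Extract particles may then make the numbers look worse.

In order of likelihood, I'd address these:

1. Thaw injury is showing up during your assay. Thaw quickly, dilute dropwise into 10 mL of warm medium with about 50 µg/mL DNase I, and wash twice at 300 g for 10 minutes. Rest overnight at 2 million cells/mL, then recount and plate by live count. Two years in liquid nitrogen is fine, but two years at −80 °C could explain a lot.
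2. Debris is inflating your denominator. Spin extracts at 10,000 g for 10 minutes and filter at 0.22 µm. Use CD45 and a fixable viability dye, calculate viability among CD45-positive singlets, and read CD69 on live CD3-negative, CD56-positive cells. Algal pigments can fluoresce in the PE, PerCP and APC channels, so include unstained treated cells.
3. The extracts are adding some toxicity. Try your current dose, a fifth and a twenty-fifth, keeping the added water equal and at most 5%. If a microalgal extract proves toxic, try washing the powder twice in isotonic medium before extraction to remove possible growth-medium residues. Test the washes too, since they may contain your active compounds.
4. Crowding may contribute, especially if the medium yellows. Use 250,000 cells in 200 µL.

Spend just one vial on sorting this out. Stain for viability after thawing, after the rest and after treatment, and include vehicle wells and extract without cells. Loss before treatment points to the freeze or thaw, dose-dependent death to toxicity, and events in cell-free wells to particles. Add 10 ng/mL IL-15 to one well to confirm that the rested NK cells respond.

If untreated viability stays below about 70%, optimize with fresh PBMCs before using more vials. Your existing files may also be usable if they include a viability dye, so try regating with debris excluded first.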